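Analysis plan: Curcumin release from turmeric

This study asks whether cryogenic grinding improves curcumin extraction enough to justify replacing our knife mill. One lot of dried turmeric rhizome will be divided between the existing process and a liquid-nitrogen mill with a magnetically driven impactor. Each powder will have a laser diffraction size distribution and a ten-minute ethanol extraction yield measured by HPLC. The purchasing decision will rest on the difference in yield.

We will establish the impactor rate before comparing yields. Maximum rate can leave particles roughly twice as large despite extra grinding, which could understate the cryogenic benefit. Equal loads will receive four 3-minute cycles at 8, 10, 12 or 15 per second. We will select the rate minimizing D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ, and then the shortest duration at which size plateaus. Because evidence across materials is thin, independent loads will verify that rate against its neighbors. Only the verified program will enter the yield comparison.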